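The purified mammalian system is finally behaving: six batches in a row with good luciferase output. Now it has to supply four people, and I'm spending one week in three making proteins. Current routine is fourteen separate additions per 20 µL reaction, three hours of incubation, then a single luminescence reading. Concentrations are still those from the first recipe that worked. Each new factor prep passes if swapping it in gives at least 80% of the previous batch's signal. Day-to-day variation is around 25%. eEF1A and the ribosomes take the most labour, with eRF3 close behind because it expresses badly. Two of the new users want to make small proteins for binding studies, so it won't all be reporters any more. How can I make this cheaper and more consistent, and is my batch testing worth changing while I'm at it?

I would premix the system, titrate down the laborious components, and change the batch test. With 25% variation, an 80% cutoff can fail good preps and pass poor ones. Comparing against the previous batch also allows drift, since three successive 80% passes leave half the original activity.

First, reduce fourteen additions to four: factor mix, ribosomes, energy mix with tRNA and amino acids, and template. Snap-freeze single-use aliquots, store at minus 80, and check one against fresh assembly. Try 5 to 10 µL reporter reactions, and read kinetically or at 30, 60, 120 and 180 minutes, because an endpoint can hide a slow batch.

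Next, test eEF1A, ribosomes and eRF3 at one, a half, a quarter and an eighth of current levels, in triplicate on one day. Choose a level comfortably on each plateau, then confirm the reductions together and recheck magnesium. eEF1A may have little slack, so larger, less frequent preps may save more. For eRF3, try an N-terminally truncated version, which generally expresses better and supports termination, although it loses PABP binding.

Don't let luciferase alone justify those cuts, especially for eRF3. Over three hours, ribosomes short of release factors can read through the stop and make longer, still active enzyme, so even a dead eRF1 or eRF3 prep might pass. This varies between systems, so omit both once, read the signal, and blot an N-terminally tagged product for longer, RNase-resistant bands. Small proteins also need more termination and recycling per amino acid. Include a real small protein, checking size on a Tricine gel, the fraction released after pelleting ribosomes, and ideally binding. Those users may need their own mix with more release factors.

For batch testing, freeze a large reference lot and run it alongside each new prep in triplicate, with a no-factor control. Compare two or three concentrations where that factor is limiting, since at saturation even a half-dead prep passes. Accept preps within about 20% of reference potency, repeat borderline results, and include the small protein check for release factors and finished mixes. If omitting release factors barely lowers luminescence, score their potency by the fraction of correctly sized product.

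Make one large mRNA batch for all this testing, and teach each user one prep so that supply no longer rests on you.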